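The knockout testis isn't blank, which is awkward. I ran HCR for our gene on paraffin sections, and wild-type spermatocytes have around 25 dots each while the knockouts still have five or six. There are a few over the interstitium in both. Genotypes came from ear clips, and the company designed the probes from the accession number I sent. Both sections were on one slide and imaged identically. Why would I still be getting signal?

My best bet is that your knockout still makes some RNA. Most knockouts delete an exon or introduce a frameshift, while probes designed from an accession number usually span the transcript. Nonsense-mediated decay is often incomplete, so 20 to 25% of wild-type signal is compatible with having no functional protein.

I'd work through the causes in this order:

1. The probes detect mutant transcript. Ask the company for the binding coordinates and map them onto your allele. If pairs lie outside the deletion, order a set confined to it. Small deletions won't fit enough pairs, so use BaseScope across the altered junction instead.

2. Some dots are background. The interstitial dots suggest this contributes, provided those cells don't express the gene. Compare dots per unit area, since spermatocytes are large. Similar densities in knockout spermatocytes and interstitium favor background. Run hairpin-only and unstained knockout sections, and move to 647 if both have dots. If only the first does, excess hairpins may be sticking or polymerizing on their own. For overnight amplification, try 6 nM each instead of the standard 60 nM, checking that the wild-type dots stay clear.

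3. The probes recognize a relative. Testis expresses many paralogs and retrogenes, so ask the company to check for matches and drop those pairs.

4. The animal isn't a complete knockout. Regenotype it, ideally from testis. This moves to first place if the allele is conditional, because ear DNA can't establish germ cell deletion. Incomplete recombination usually leaves some cells bright and others blank.

The quickest discriminating experiment is RT-qPCR on both genotypes, with one amplicon inside the deletion, one in a retained region and no-RT controls. Retained sequence without deleted sequence confirms mutant transcript, while loss of both points to background or cross-hybridization. For a small indel, sequence across it instead. If you only have blocks, use curls and keep amplicons under about 100 bases.

When recounting, compare tubules at matching stages, since expression can change sharply through meiosis. If mutant RNA is present, confirm protein loss with a validated antibody, as exon skipping can preserve a partly functional product.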